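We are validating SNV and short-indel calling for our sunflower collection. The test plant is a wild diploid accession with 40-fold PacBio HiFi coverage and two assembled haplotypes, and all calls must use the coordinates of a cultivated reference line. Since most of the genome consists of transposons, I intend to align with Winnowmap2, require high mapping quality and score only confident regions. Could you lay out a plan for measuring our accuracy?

Your reads sample the whole wild genome, including insertions the cultivar lacks. Reads from those insertions have no correct destination, so they settle on related repeats, where differences between copies look like variants. This happens even at mapping quality 60 and within confident regions, because a mask cannot control where reads came from. The damage can exceed that caused by polyploidy.

Make minimap2 your default. Winnowmap2 ties with it on human data, but expect lower F1 in a divergent plant. The evidence is limited, and minimap2-built truth sets may favor minimap2, so run both.

1. Align each haplotype to the reference with minimap2 asm5, or asm20 for high divergence. Take truth variants from regions that are one-to-one in both haplotypes, and aim for over 99% support from read k-mers.
2. Run GATK HaplotypeCaller at ploidy 2. Discard calls with quality by depth below 2, or below 5 for single-base indels.
3. For each aligner at several depths, report precision P, recall R and F1 = 2PR/(P+R). Separate SNVs from indels, and allele detection from correct genotyping.
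4. Inspect the errors. Clustered false SNVs with high recall suggest misplaced reads. Correct alleles with wrong genotypes indicate dosage uncertainty, while scattered single-copy indels that multiply with depth suggest sequencing artifacts.
5. Run the decisive test by simulating reads from your assembly at about 10-fold and 30-fold coverage. Call once from all reads, and again from those with over half their bases originating in one-to-one regions. If misplacement is responsible, filtering should restore precision and remove its decline with depth, though recall may suffer.
6. If it does, try a closer reference, stricter masks or a pangenome with similar wild haplotypes. These remedies are unproven, so benchmark again afterward.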